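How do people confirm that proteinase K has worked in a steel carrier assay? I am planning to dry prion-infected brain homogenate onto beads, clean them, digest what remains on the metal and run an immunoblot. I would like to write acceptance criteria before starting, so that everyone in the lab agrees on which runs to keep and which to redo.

Let two controls decide whether the enzyme worked. The first is beads coated with uninfected homogenate, then dried, cleaned and digested exactly like your samples. Check during setup that such beads give a strong prion protein signal without enzyme. After digestion, that signal must be gone. The second is undried infected homogenate digested in suspension, which must drop by about 6–8 kDa. If either fails, change the digestion and redo the run.

Do not extend the size requirement to the infected beads. RML6 air-dried onto 316L steel and digested in place gives weaker POM1 bands at the original positions. Your lab would keep rejecting good runs and overlooking real contamination. Shielding of cleavage sites by the metal is one possible reason, but it has not been tested.

A different strain, surface or digestion might give a shifted core instead, so start by blotting both kinds of bead and both homogenates with and without enzyme. Then accept every run whose controls pass, and score protein surviving on infected beads as resistant at either height.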